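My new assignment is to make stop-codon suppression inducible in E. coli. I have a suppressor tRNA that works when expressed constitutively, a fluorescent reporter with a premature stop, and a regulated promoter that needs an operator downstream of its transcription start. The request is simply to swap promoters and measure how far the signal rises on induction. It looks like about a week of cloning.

The swap would also put operator RNA on the front of my tRNA. That alone can silence a working suppressor, and I would be wrong to count on RNase P to clear it away. I might get background in both states and have no induction to measure.

Since the operator must stay, I will put a hammerhead ribozyme behind it and join the mature tRNA seamlessly. Above all, the cut must come just before the tRNA's first nucleotide. I will design the hammerhead's 5′ arm to base-pair with the start of the tRNA, and finish with a processable trailer and a terminator. A natural leader sounds simpler, but I cannot rely on an untested option.

I do not know how widely either the failure or the rescue applies, so I will build the plain fusion too and read both with and without inducer. My existing constitutive suppressor will serve as the positive control. If the active hammerhead restores fluorescence and a catalytically disabled copy does not, I can attribute the recovery to cleavage.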